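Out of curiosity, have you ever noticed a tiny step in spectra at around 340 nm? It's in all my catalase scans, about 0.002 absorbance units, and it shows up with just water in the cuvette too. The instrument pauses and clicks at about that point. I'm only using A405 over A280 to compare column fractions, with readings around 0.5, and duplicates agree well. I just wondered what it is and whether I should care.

That's almost certainly the lamp changeover, and you don't need to worry about it. Many spectrophotometers use a deuterium lamp for the UV and a tungsten lamp for the visible, switching at around 340 nm. The pause and click are a mirror moving between them, sometimes along with a filter. The two beams take slightly different paths, which leaves a small step, and seeing it with water confirms that it isn't your catalase.

Both of your wavelengths are well clear of the switch. Even if the whole 0.002 carried into one reading, it would be only 0.4% of 0.5, too little to change which fractions you pool.

If you ever want a tidier spectrum for a figure, let both lamps warm up for 20 to 30 minutes and run a fresh baseline with the same cuvette and scan settings. Many instruments also let you move the changeover wavelength. It would only deserve attention if the step grew much larger or the UV readings became noisy, which can mean an aging or misaligned lamp.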